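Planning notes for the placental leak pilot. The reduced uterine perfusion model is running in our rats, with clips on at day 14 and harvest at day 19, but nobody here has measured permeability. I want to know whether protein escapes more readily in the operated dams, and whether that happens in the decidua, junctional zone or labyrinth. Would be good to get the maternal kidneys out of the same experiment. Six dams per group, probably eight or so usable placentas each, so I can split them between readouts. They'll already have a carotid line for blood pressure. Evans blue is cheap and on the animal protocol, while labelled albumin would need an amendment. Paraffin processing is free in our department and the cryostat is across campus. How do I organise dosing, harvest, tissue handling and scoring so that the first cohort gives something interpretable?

I'll use Evans blue, with extraction for amount and frozen sections for location. Paraffin processing can wash out or shift the dye, so the cryostat is worth the walk.

- On day 19, I'll record pressure first, then give 30 mg/kg by tail vein (or carotid line, flushed well) and allow 30 minutes, alternating sham and operated dams.
- Under anaesthesia, I'll collect plasma, then perfuse with heparinised saline at fixed pressure and volume. The clips could impair washout and mimic leak, so they come off just before perfusion.
- I'll record horn position, fetal weight and resorptions, then allocate four placentas to extraction, three to freezing and one to paraffin, balanced by position.
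- For extraction, I'll separate labyrinth, junctional zone and decidua, weigh them and incubate in formamide at 60 °C for 24 hours. I'll read at 620 nm against standards, correct for haem at 740 nm, and normalise to weight and plasma dye.
- For imaging, I'll freeze unfixed in OCT with decidua attached, cut 10 µm midline sections and image dry in far red, with adjacent H&E to outline zones.
- One kidney goes to extraction, and the other is split between frozen and paraffin. To locate leak in the paraffin half, I'll immunostain for albumin alongside sham and no-primary controls, since leaked dye may be invisible by brightfield in thin sections even when the kidney looks blue. Urine collected before dosing gives albumin:creatinine, the better measure of glomerular leak.

I'll score three sections per placenta blind, at fixed exposure, for dye-positive area outside blood spaces in each zone. Values get averaged per dam, so n is six and only large effects will show.

The main trap is maternal blood retained in the labyrinth, which I'll check on H&E. Before the cohort, I'll practise perfusion on one spare dam and collect undyed tissue for background. If washout is uneven, I'll rely on the sections. If those are too diffuse, I'll amend the protocol for fixable labelled albumin.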